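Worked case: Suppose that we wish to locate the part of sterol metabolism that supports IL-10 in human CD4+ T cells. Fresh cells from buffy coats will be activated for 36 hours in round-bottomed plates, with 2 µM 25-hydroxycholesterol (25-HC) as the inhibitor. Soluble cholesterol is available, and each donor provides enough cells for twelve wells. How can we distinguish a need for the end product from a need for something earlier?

The classical approach is to close a pathway near the top and feed in its product at the bottom. It works provided that feeding leaves the top closed. Otherwise the intervening compounds may reappear, and the experiment no longer separates them from the product.

Our closure is repression of SREBP-2 target genes, and our product is cholesterol. We might expect the two sterols to repress together, but in this system adding cholesterol restores the transcripts, for reasons still unexplained. Judging by IL-10 alone, we would favour the end product and discard the earlier compounds without having tested them.

We must therefore measure the target genes during rescue. Assign three wells each to vehicle, 25-HC, cholesterol and both. Assay the supernatants for IL-10 and the pellets for LDLR, HMGCS1, FDFT1 and DHCR7 transcripts, scaling to each donor's vehicle. IL-10 that returns while these remain low points to cholesterol. If they rise with it, as is likely, the add-back cannot separate cholesterol supply from renewed synthesis or neutralisation of 25-HC.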